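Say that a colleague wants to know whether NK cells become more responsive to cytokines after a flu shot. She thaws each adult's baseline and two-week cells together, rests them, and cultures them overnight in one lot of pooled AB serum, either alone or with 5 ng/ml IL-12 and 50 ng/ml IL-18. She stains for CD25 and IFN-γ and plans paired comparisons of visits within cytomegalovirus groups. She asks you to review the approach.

Her approach is sound. CD25 and CD107a can overlook a vaccine effect when influenza antigen is the stimulus in fixed pooled serum, where both are induced at baseline and hardly move afterward. Her stimulus is IL-12 plus IL-18, and her conclusion concerns responsiveness to those cytokines, which these wells measure directly. Using one serum lot and thawing visits together make the comparison fair. She should subtract the unstimulated values, calculate each donor's change, and report the group estimates with confidence intervals as planned.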